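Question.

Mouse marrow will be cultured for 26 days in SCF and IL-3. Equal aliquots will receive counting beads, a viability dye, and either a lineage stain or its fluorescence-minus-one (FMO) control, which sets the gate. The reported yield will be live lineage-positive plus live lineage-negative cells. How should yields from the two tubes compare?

Model answer. A control that omits a reagent cannot separate its specific action from its incidental ones. Thus a gene-activating domain tested in malaria parasites can be credited with expression driven by its DNA-binding partner. Here, abundant mast cells will probably bind lineage antibodies nonspecifically, and some will cross the FMO boundary as dim false positives.

That matters only if the answer depends on which side a cell falls. This yield adds the two sides, so every cell lost from one is gained by the other. The tubes should agree within pipetting and counting error. Keep the FMO gate, sum the live events, and convert to cells per culture using the beads.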